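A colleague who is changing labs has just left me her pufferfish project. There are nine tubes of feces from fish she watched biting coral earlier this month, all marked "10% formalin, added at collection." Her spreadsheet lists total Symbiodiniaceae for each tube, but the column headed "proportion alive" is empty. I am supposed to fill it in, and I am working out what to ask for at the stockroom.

Those labels are encouraging, because symbionts fixed alive in 10% formalin reportedly go on excluding trypan blue, unlike those that died earlier. Her tubes should still hold the answer, whereas counting undamaged cells would probably include dead ones.

I'll request 0.4% stock, add 20 µL to 30 µL of suspension and count after five minutes. Golden-brown cells over golden-brown plus blue gives the proportion alive at fixation.

With so little validation behind this, I'll first confirm that healthy symbionts stay brown and heat-killed ones go blue after matching fixation and storage.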